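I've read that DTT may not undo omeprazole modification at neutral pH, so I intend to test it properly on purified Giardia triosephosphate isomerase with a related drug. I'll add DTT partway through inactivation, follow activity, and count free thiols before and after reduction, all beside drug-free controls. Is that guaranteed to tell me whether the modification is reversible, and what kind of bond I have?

It will tell you whether DTT reverses the modification under your conditions, but it won't identify the bond. With omeprazole and some close analogues on the C202A enzyme, DTT stops inactivation and recovers neither activity nor thiols. That needn't extend to every drug in the class, so your test is the right one.

Start by adding 5 mM DTT to separate aliquots when about 75%, 50% and 20% of the activity is left. Track them alongside both drug-free enzyme and drug-treated enzyme without DTT. Above all, judge each aliquot against its value at the time of addition. Holding steady shows that the reaction has been stopped, and only gaining activity shows that it has been undone.

For the thiols, sample before and after a 15-minute treatment with 5 mM DTT. Pellet any precipitate and desalt thoroughly to remove drug and DTT, because leftover DTT reacts with Ellman's reagent and mimics recovery. Measure the soluble protein with 1 mM Ellman's reagent in 5% SDS, relative to drug-free protein that has had identical handling.

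If activity stays low, carry out the reduction both with and without denaturant. The SDS in the final assay doesn't substitute for this, as the DTT is gone by then. Recovery of thiols in both tubes suggests that the adduct was removed but left lasting damage. Recovery only with denaturant points to a disulfide that DTT couldn't reach. No recovery in either supports a non-disulfide modification, though it doesn't tell you which.

To learn whether acid activation changes the outcome, include preactivated drug brought to the same final pH.

Then act on the two readouts. If both recover, call the modification reversible, whatever the drug's pH history. If neither does, handle the protein as still modified and use DTT only as a stop reagent.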